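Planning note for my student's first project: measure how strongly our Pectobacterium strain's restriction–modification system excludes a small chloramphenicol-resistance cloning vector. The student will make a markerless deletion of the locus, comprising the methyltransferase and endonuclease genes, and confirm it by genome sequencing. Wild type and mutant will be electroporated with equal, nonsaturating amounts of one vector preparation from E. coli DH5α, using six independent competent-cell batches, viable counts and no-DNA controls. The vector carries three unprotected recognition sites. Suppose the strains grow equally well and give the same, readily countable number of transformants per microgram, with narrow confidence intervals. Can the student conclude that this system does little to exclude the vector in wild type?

Equal counts tell me that the two strains admit this vector equally well. Six batches, viable counts, nonsaturating DNA and no-DNA controls leave little room for noise, saturation or background resistance. Electroporation delivers double-stranded DNA, so the three unprotected sites should be available for cutting. But to conclude that the system does little, I need the mutant to differ only in lacking that cutting.

The deletion also removes the methyltransferase, and with it a set of methyl marks across the chromosome. Such marks can regulate promoters, and sequencing that confirms the deletion would not reveal altered expression. Equal growth argues against a gross defect, but a change in another defence against incoming DNA need not affect growth.

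The vector brings marks of its own, since DH5α methylates it at Dam and Dcm sites. These do not protect the three recognition sites, but they can make it a target for methylation-dependent nucleases. A nuclease of that kind that also recognized the resident system's marks would have to be kept quiet in wild type, and could become active once the locus is gone. Wild type would then exclude the vector through its unprotected sites, and the mutant through its E. coli methylation. I don't know that this strain has such an enzyme, and the two barriers would have to be similar in strength. Still, three unprotected sites give me reason to expect restriction, and readily countable colonies are compatible with strong exclusion in both strains.

I would not let the student draw the conclusion yet, because the deletion could have replaced one barrier with another. I would have them compare the vector with a version whose three sites are mutated without affecting function, preparing both in DH5α and electroporating both strains. If removing the sites raises the yield only in wild type, the system does exclude the vector. If the wild-type yield is unchanged, the conclusion stands.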